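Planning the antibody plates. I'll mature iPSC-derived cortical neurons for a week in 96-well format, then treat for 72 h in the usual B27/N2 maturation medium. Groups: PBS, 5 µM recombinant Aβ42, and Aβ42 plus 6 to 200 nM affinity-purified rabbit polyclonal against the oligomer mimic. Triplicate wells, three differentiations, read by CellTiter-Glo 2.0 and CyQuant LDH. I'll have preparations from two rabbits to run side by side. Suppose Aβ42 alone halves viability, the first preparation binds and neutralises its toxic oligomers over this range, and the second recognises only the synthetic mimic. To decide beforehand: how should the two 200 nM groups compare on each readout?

The first comparison is between antibody and peptide. At 200 nM, IgG supplies 400 nM binding sites against 5 µM Aβ42, or about one site per twelve monomers. That could not sequester all the peptide, but the target is the toxic oligomer fraction. If, for illustration, a tenth of the peptide formed dodecamers, there would be only about 40 nM particles. The assumed neutralisation is therefore numerically reasonable.

Rabbit IgG might also protect nonspecifically by adsorbing peptide or altering aggregation. However, 200 nM is only 30 µg/mL, whereas B27 medium already contains albumin at roughly milligrams per millilitre. The antibody adds a few percent at most to the protein present, so it would need unusually strong Aβ binding to matter, which the second preparation lacks by assumption. That preparation also controls directly for added IgG.

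The readouts differ in timing. CellTiter-Glo measures ATP remaining at 72 hours, while LDH reflects accumulated membrane rupture, less any enzyme activity lost since release. Stressed neurons can also lose ATP without lysing. These effects may make the changes unequal in size, but should not reverse the ranking.

At 200 nM, the first preparation should give higher CellTiter-Glo luminescence and lower LDH release than the second. Its ATP signal should recover from about 50% towards the PBS value, with LDH falling towards baseline. The second should resemble Aβ42 alone on both readouts, with ATP near 50% and LDH still elevated.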